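**Handout: Judging completion**

A hasty reader would take two identity markers as proof that stem-cell-derived pancreatic progenitors will yield insulin-making cells. Yet well-marked cultures can yield almost none, possibly because they have been patterned partly towards intestine.

Silicone fibres spun inside a temporary shell can mislead too. With zinc oxide in the shell they look perfect, but can merge into an airtight film after curing and washing, possibly because the particles hinder curing. Both inspections come before a requirement that can still fail.

**Exercise**

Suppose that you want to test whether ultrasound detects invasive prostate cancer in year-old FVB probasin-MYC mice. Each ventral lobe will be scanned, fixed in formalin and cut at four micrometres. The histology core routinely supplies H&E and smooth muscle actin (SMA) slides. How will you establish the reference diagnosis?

**Solution**

Invasion also has several requirements, and meeting one doesn't guarantee the rest. SMA loss corresponds to the markers or the fresh fibres, and carcinoma to the working product. A reference based on SMA would blame ultrasound for missing cancers that aren't there.

In these mice, pre-invasive cribriform (sieve-like) lesions often shed nearly all their muscle but retain basal cells. Add keratin 5 or p63 on adjacent sections, with benign glands as positive controls. Diagnose unequivocal carcinoma only where infiltration accompanies complete basal loss, confirmed on another level. List apparent microinvasion separately, seeking it in buds from cribriform glands, whose nuclei are less atypical than those of earlier intraepithelial neoplasia.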